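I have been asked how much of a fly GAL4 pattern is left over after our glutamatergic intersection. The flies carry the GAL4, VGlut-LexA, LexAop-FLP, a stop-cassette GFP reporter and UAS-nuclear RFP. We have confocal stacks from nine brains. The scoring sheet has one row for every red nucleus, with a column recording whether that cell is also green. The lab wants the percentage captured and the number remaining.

My first question is where the numerator and denominator come from. This arithmetic becomes unsafe when the parent is counted in one genotype and the intersection in another. The intersection may then label cells outside the counted parent pattern, which inflates the fraction and shrinks the remainder.

Here both labels were scored in the same brain, and a cell entered the sheet only if its nucleus was red. Every green cell in my count therefore belongs to the counted parent pattern. Ordinary division and subtraction are right, and I need no further crosses.

For each brain, I will count all rows to get the parent total, P, and the rows marked green to get the double-labelled total, D. The percentage captured is 100 × D/P, and the remainder is P − D. I will report the mean and standard deviation of each across the nine brains, along with the full genotype. In the legend, I will describe the remainder as RFP-positive cells without GFP, since that is what was scored.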